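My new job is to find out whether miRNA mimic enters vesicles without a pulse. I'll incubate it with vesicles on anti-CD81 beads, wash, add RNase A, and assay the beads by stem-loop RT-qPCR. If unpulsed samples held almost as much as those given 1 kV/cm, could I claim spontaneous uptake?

I'd be inferring that something is inside because it stays with a solid. Yet any large surface can keep solutes through an accumulation of weak attractions. I'm reminded of membranes meant to catch only protein-linked RNA: some catch free RNA as well, though nobody knows how.

My beads adsorb mimic, and part of it withstands RNase. That alone could make the samples nearly equal, and I'd be mistaking sticking for uptake.

So I'll block with 25 µg/mL poly(A) RNA for five minutes before adding mimic. A fall in unpulsed signal would point to adsorption. I'll compare 0, 1 and 3 kV/cm on blocked beads, as the top field loads more and makes a better positive control. Any unpulsed remainder must pass a detergent-plus-nuclease test before I call it enclosed.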